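This method is for deciding whether cats or dogs carry potentially zoonotic Giardia (assemblages A or B), using nested or semi-nested PCR and Sanger sequencing of faecal DNA. Stopping when two loci agree on a host-adapted assemblage undercounts B in cats: samples that give clean F sequences at both 18S and β-giardin can give B at glutamate dehydrogenase (GDH). Across cats and dogs, 18S can miss about half of the B that the three loci find together. β-giardin can miss about three-quarters of both A and B, often by giving no sequence at all.

The assays probably favour different assemblages, although chance amplification from scarce template could also make them disagree. An animal with conflicting results may carry separate, coexisting assemblages, or it may carry recombinant parasites.

Start with 18S, which amplifies from about nine in ten samples positive for both cysts and coproantigen. For cats, make sure the fragment covers the 5′ positions that distinguish F. Then run β-giardin and GDH on every sample, even when the first results agree. Expect GDH to fail in about four in five cats and nearly all dogs. Despite that yield, it finds feline B that both other loci miss.

One way to score the results is to record every assemblage found at any locus. Repeat conflicting results alongside blanks to check for contamination. Report zoonotic frequency as a minimum, and state which loci gave sequence for each sample. A failed reaction says nothing about B, and even a successful GDH result does not guarantee its absence.

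Before relying on a negative for B, run each assay in replicate on pure B DNA and on B mixed with F, C or D at several ratios and dilutions in faecal extract, with blanks. Reliable recovery supports "no B detected" down to the ratio tested. If B is lost, first try another assay for consistent losses or more replicates for random ones, and leave zoonotic status undetermined meanwhile.

B is known to hide behind agreeing 18S and β-giardin results in pet cats typed as F from ethanol-preserved faeces, and the miss rates above apply to one set of protocols. In dogs, 18S finds most of the B that this panel detects, and GDH adds little. With other primers or hosts, run all three loci anyway, but do the mixture check before investing in deep sequencing.

Two agreeing loci are enough when you only need to show that an assemblage is present. When the question is zoonotic carriage, run all three by default and report what was detected, without declaring the animal free of A or B.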